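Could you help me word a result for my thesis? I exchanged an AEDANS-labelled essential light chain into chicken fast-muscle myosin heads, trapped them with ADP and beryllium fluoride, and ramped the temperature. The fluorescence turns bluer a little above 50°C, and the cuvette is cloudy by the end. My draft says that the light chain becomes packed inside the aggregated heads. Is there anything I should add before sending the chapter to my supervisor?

Hold that sentence until you have measured the labelled light chain by itself. It supplies its own surroundings for AEDANS, so simply leaving the heavy chain can move the peak about 5 nm to the blue. That figure rests on few spectra, so check your preparation. Scan free and bound chain at 20°C under identical conditions, then put the free chain through your ramp, following I450/I535. A bluer free spectrum and a flat trace point to dissociation during regulatory-domain melting, with no burial required. Identical spectra would mean you need an explanation beyond dissociation.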